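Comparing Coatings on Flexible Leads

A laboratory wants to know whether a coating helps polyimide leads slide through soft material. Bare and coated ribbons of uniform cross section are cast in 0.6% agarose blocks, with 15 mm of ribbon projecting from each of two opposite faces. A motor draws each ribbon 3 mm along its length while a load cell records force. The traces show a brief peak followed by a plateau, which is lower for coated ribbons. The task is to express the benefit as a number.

The plateaus can be compared directly as measures of sliding friction.

That reading would be unsafe if a tip were advancing through the gel. Sharp, thin tips tend to cut straight cracks at nearly constant force over short distances, while blunt or thick tips can open conical cracks and compress the material ahead, making force rise tens of times faster. Friction can also produce a rise, so insertion experiments call for crack imaging and a separate friction check. In this arrangement, however, both ends remain outside the block throughout the movement. No tip cuts new gel, and the ordinary analysis applies.

1. Zero the load cell before attaching the ribbon, and align the pull with the ribbon's length. Keep speed, temperature and gel batch the same for both surfaces.

2. Record the initial peak separately, since it includes the force needed to release the ribbon from the gel cast around it.

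3. Average the plateau force, F, over the same interval of travel in every trace.

4. Calculate the contact area as A = 2(w + t)L, where w is ribbon width, t is ribbon thickness and L is the length within the block. This area stays constant during the pull.

5. Calculate the sliding shear stress, τ = F/A, for each specimen.

6. Report the fractional reduction as 1 − (mean coated τ)/(mean bare τ), with a confidence interval that treats separately cast blocks as the replicates.

A reproducibly lower stress means that the coating reduces drag under these conditions. Findings on probe forces in gels vary among laboratories, so check the size of the benefit with a fresh batch of your own agarose. No crack classification is needed to complete this comparison.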